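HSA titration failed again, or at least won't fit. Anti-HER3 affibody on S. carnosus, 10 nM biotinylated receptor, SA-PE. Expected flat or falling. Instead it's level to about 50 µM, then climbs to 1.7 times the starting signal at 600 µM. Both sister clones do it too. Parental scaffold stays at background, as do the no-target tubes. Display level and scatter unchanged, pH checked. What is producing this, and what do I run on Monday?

This is most likely an assay effect: near-physiological albumin can raise binders' SA-PE signal while non-binders stay dark, so subtracting negatives won't remove it. The mechanism is uncertain: possibly crowding, less receptor lost to plastic (which usually plateaus earlier), or stock impurities clustering the receptor.

On Monday, repeat the HSA series alongside an unrelated HER3 binder without albumin affinity, checking that your display tag doesn't bind albumin. A shared rise indicates an assay effect: report retained binding and use that curve as your baseline. Falling below it suggests competition.

Before claiming an affinity change, titrate receptor from 0.1 to 300 nM with and without 600 µM HSA, washing before SA-PE and fitting plateaus separately. A leftward shift alone fits crowding or rescued receptor, while a higher plateau suggests clustering.

Optionally, at 10 nM, try 40 mg/mL Ficoll 70, low-bind tubes with 0.1% Pluronic, and SEC-purified HSA. If Ficoll mimics HSA, suspect crowding and compare clones at matched albumin. If blocking flattens the curve, keep blocking. If purification removes the rise, switch stocks.

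Should nothing separate them, measure affinity by SPR with and without HSA.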